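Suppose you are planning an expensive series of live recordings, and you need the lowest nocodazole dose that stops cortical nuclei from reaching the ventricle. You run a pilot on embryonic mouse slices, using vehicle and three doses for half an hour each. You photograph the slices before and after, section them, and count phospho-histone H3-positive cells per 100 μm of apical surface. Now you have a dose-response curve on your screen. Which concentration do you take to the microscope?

You are probably tempted to pick the first dose at which the curve dips. But think about the denominator. Microtubules hold progenitors tall and slender. Take them away, and the wall gets thinner while the endfeet broaden. The apical surface can become about a quarter longer, and that costs you about twenty percent of your density. You could end up choosing a dose for how well it flattens tissue.

So rebuild the curve. First, trace the curved apical edge between the same two landmarks in each pair of photographs, and divide the final length by the starting length.

Second, divide each treated ratio by the vehicle ratio. Call that s. Do it separately for every dose, because spreading may itself depend on concentration.

Third, and this matters most, multiply each treated density by its s. If s is 1.25 and density is eighty percent of control, you are back at one hundred percent. Your dip has vanished.

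Fourth, confirm the spreading another way. Laboratories report mixed results here, so look in your own slices for thinner walls or larger ZO-1 outlines viewed en face.

Fifth, use those outlines to judge the direction you cannot see in a section. If mean endfoot area rises by about s squared, the surface has spread equally both ways, and sections of fixed thickness need s squared as the multiplier. That can turn a dip into a rise.

Sixth, plot raw density, s and corrected density against dose, carrying the uncertainty in s into your error bars.

Now choose. The lowest dose with a convincing corrected deficit is your candidate. If none has one, this pilot cannot pick your dose. Either way, remember that nocodazole can also hold cells in mitosis, offsetting lost arrivals, so track some nuclei live before committing to the full series.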